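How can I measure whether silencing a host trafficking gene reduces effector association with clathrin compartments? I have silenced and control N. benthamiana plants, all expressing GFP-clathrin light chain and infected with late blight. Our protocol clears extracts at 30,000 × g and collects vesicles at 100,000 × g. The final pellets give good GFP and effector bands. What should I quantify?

Rescue your clearing pellet first. Effector co-purifies with clathrin chiefly from that 30,000 × g material, probably because plant clathrin persists on larger endosomes. Despite good crude bands, the final pellet may yield too little captured effector to reveal a reduction.

Run detergent-free anti-GFP pull-downs on the slower pellets, matching tissue amounts between silenced and control plants. Quantify eluted effector, both alone and divided by eluted bait. No fold advantage is established, so include the faster pellets in your first run to verify the choice.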